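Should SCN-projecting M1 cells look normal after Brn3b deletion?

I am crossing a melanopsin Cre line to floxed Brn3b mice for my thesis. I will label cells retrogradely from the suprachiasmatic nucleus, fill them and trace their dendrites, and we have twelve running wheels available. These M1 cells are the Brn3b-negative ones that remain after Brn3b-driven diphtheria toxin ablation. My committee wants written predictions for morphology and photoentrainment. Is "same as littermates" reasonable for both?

Your "negative" label comes from surviving ablation, which weakly expressing cells can apparently do. These cells contain some Brn3b mRNA. Since expression and size both fall from M4 through M2 to M1, I would predict still smaller M1 somas, smaller and simpler arbors, and less robust entrainment.

Verify expression in traced control cells by fluorescent in situ hybridization, taking mean intensity minus background and checking against knockout retina. Keep track of orientation and compare matching regions, because ventral cells tend to express more and should change more. Confirm identity by markers and stratification, which should largely persist, and count cells.

Run the wheels for three weeks on a 12:12 cycle at 100 lux and analyze the final eight days. Look for a reduced chi-square periodogram peak, earlier and less consistent onsets, and a larger ratio of light-phase counts to total counts. The mice should still entrain, with similar period and total activity.

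The supporting samples are small, so pilot for magnitude. Also, your Cre reaches other melanopsin subtypes, so attribution needs projection-restricted deletion.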